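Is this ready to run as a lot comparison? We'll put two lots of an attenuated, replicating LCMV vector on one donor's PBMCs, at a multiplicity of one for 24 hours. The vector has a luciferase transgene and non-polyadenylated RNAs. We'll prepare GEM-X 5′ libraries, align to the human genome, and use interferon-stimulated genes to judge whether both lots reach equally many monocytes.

Best answer: Not quite. You have chosen an indirect readout where the direct one looks technically unavailable. Methods sometimes recover targets outside their specification, though, and overlooking that leaves you with a proxy's errors for no benefit.

Interferon acts on neighbouring cells, so your score could overstate delivery and make unequal lots look alike. Meanwhile the vector's own RNA will be among your reads. The kit's oligo-dT catches it even without a tail, possibly at internal sites, typically in about a third of monocytes.

Keep the supplied primer, sequence both lots to a similar depth of at least 30,000 reads per cell, and include a mock. Give the aligner NP, GP, L, Z and luciferase as additional genes. Once you have checked the mock, lymphocytes and empty droplets for background, compare the lots by the fraction of monocytes with any vector gene detected.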